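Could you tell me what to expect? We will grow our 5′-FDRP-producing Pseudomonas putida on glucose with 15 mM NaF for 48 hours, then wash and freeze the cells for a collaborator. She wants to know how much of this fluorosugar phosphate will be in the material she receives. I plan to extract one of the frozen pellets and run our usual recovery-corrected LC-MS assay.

Your assay follows a step that throws material away, which causes an underestimate whenever the lost material belongs to the quantity being claimed. That would matter for total production. In fluoride-fed P. putida, 5′-FDRP is mostly in the medium despite its charge and the cells' normal growth, either through membrane damage or through export.

Your collaborator, though, will receive only washed cells. Whatever escapes beforehand is absent from her pellets and yours alike, so yours is exactly the right sample.

Expect very little, possibly less than you can quantify. Run the assay as planned, and report the amount, or its upper limit, per washed pellet.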